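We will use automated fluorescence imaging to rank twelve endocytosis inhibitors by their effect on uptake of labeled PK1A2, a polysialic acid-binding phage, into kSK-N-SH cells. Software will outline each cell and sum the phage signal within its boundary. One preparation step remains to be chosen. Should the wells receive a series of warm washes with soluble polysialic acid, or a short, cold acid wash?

**Choice of preparation.** Cold acid is the conventional first choice, but it leaves PK1A2 on these cells and alters their morphology. The software would score that residue as uptake, so an effective inhibitor could look weak. We will use the entire competition protocol, which removes all visible surface phage with no apparent change in morphology.

**Procedure.** Wells will be washed twice with culture medium, incubated three times for five minutes in medium containing 1 mg/mL polysialic acid at 37 °C in 5% CO₂, and washed five times with PBS. No stage will be shortened for throughput, because warmth, medium and repeated washing may contribute to removal.

**Controls.** Each plate will include wells loaded at 4 °C and imaged with and without stripping. Stripped surfaces should be at background, although some phage may enter during the warm incubations. Vehicle wells loaded at 37 °C should retain phage-containing vesicles.

**Endpoint.** On plates that pass these checks, we will rank inhibitors by background-corrected signal per cell relative to vehicle.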